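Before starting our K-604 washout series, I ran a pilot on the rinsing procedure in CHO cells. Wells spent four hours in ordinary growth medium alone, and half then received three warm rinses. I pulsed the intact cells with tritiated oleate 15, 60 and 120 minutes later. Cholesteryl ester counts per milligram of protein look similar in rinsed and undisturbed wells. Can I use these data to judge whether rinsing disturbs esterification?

Yes, you can analyze them as usual. An oleate pulse misrepresents enzyme recovery when earlier ACAT inhibition has let cholesterol gather around the enzyme, fueling a burst after washout. Your pilot cells saw only growth medium, so no such pool was created, and the pulse measures the cellular esterification you are asking about.

Subtract blanks, normalize to protein, and calculate the ratio of rinsed to undisturbed wells at each time, with confidence intervals from independent cultures. Ratios close to one with narrow intervals mean that rinsing has little effect.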